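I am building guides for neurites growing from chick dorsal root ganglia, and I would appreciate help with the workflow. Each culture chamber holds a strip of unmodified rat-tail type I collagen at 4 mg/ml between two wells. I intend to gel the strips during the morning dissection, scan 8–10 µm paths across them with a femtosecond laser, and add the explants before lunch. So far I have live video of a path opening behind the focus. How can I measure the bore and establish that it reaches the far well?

Video like yours arises when the focused pulses create a bubble that pushes the collagen aside. Whether a hollow path remains depends on the gel holding that shape unaided. A strip gelled that morning is likely to close as the gas goes, so measuring the video could give you a convincing diameter for a guide that no longer exists. You might then mistake a fabrication failure for poor neurite guidance.

Make the strips a day ahead of the laser session.

First, coat the chamber's glass and PDMS with aminosilane, followed by glutaraldehyde, to anchor the collagen, and rinse well. Cast the strips, warm them until set, and store them hydrated for roughly 24 hours.

Next, use an extra strip of the same age to choose the exposure. Reasonable starting conditions are 800 nm, 1.2–1.4 W and a 40×, 0.8 NA water objective. Raise the ratio of power to scan speed until you get cavitation and a lasting bore of the size you want. Repeat at each guide depth, because horizontal paths narrow farther into the gel.

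Then write the guides and watch for the last bubbles to disappear, allowing up to two hours. Measure the bore in confocal reflectance cross-sections. Perfuse fluorescent beads of around 0.5 µm and follow them to the far well. Add ganglia afterwards, since cells entering the guides would spoil this test. Should a guide be shut, verify the strip's age before pushing harder.

Support for the one-day wait is only qualitative, and it applies to the collagen and concentration you are using. If you soften the gel for your neurons, write matching guides at several gel ages and use the earliest that consistently remains open to beads.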